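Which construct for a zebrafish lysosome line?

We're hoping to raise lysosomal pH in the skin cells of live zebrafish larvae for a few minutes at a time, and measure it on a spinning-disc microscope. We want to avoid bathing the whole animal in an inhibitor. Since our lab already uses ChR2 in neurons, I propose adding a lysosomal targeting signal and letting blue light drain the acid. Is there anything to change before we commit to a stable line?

An opsin's ability to conduct protons does not tell you which way lysosomal pH will move. In HEK293T cells, lysosomal ChR2 drives pH down within minutes of 488 nm illumination, provided V-ATPase is functioning. Blocking that pump with bafilomycin A1 eliminates the drop. Your larvae will have their pumps running, so ChR2 could give you the reverse of what you need.

I would begin with the chloride pump NpHR3.0, targeted to lysosomes. It raises pH in HEK293T cells without an inhibitor. Whether either result carries over to fish is an open question, so verify the direction with transient expression before raising founders.

Express mCherry-tagged NpHR3.0 together with lysosomal pHluorin in the skin. In siblings, express the reporter with only the targeted tag. Mount them alike, take a baseline and deliver identical 594 nm light for three minutes while imaging at 488 nm. You are looking for pHluorin to grow steadily brighter in the pump-expressing cells relative to the siblings. When you see that difference, make the stable line with NpHR3.0.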